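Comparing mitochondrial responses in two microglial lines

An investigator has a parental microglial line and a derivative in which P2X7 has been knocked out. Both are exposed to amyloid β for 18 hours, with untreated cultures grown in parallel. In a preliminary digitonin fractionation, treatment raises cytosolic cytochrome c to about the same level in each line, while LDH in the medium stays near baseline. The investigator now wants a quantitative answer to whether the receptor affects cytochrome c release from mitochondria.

The comparison should rest on each line's mitochondrial loss relative to its own untreated control. Microglia appear to export released cytochrome c in microvesicles, with loading dependent on P2X7. Cytosolic measurements, even as a share of the cellular total, can therefore hide or reverse a difference. Low LDH does not rule this out.

1. Keep the medium from all wells. Centrifuge it at 800 × g for 10 minutes at 4°C, and combine the pelleted cells with the adherent cells.
2. Centrifuge the supernatant at 10,000 × g, initially for 30 minutes, to obtain vesicles (V).
3. Lyse this pellet and add a fixed external loading standard, such as 1 µg of carbonic anhydrase.
4. Count the cells and separate cytosol (C) from mitochondria (M), using a digitonin concentration titrated for each line.
5. Blot known cell equivalents of all three fractions for cytochrome c. Total vesicle protein cannot substitute, since similar quantities of vesicles may carry very different cargo.
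6. Divide M by a marker that treatment does not alter, such as VDAC, to give m. Calculate percentage loss as **L = 100 × (1 − m_treated/m_untreated)**.
7. Report parental L minus knockout L in percentage points, with a confidence interval across independent experiments. Present C and V beside it.

Degradation or reduced synthesis can also lower M, so check that gains in C and V balance the loss. When the total is conserved, the treatment-induced change in (C + V)/(M + C + V) should order the lines as L does. When protein is missing, assay the remaining medium and describe L as net depletion.

Evidence for this export is narrow and semiquantitative. Probe the vesicle pellet for mitochondrial markers, because apoptotic bodies and mitochondria can sediment there too. If extracellular cytochrome c is negligible in all groups, C/(C + M) is sufficient.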